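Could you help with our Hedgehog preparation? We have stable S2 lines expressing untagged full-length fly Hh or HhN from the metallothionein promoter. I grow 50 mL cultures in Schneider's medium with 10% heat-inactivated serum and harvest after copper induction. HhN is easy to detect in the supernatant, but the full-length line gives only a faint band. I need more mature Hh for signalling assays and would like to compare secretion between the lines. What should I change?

Most people would first add more copper, but stronger expression may only pile up precursor in the endoplasmic reticulum. Hh needs cholesterol to cleave into its mature form, and your cells, unable to make sterols, may already be using all that serum offers.

Instead, grow both lines with water-dispersible cholesterol for five days, including it whenever you feed them. Start with small cultures at 0, 0.5×, 1× and 2× the supplier's strength, and include one with carrier alone. Induce for 36 hours with 100 µM copper sulfate in fresh medium containing the same supplement.

Blot medium and lysates for the signalling domain. In lysates, divide the mature band near 20 kDa by its sum with the precursor near 45 kDa. Scale up at the lowest dose where this fraction plateaus and growth stays healthy. If cholesterol was scarce, cleavage and Hh release should increase without extra HhN release.

The benefit is established for luciferase fusions, so verify your untagged yield. Check activity too, since cleavage does not prove palmitoylation. Any remaining gap from HhN can also reflect their different trafficking.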